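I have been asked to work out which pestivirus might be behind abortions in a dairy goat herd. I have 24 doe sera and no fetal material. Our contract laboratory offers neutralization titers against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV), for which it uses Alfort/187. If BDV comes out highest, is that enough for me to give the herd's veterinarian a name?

I can't rely on that ranking. In pregnant ewes, roughly six weeks after experimental infection, the CSFV-related Italian ovine pestivirus typically gives titers in the thousands against genotype 2 CSFV. Genotype 1, which includes Alfort/187, sits in the tens and generally trails BDV. That knowledge comes from sheep, so I can't assume the same numbers in does, but I won't let one strain speak for CSFV here either.

Why such a gap? Differences in the E2 surface glycoprotein could be responsible, or those genotype 2 strains might just be easier for any pestivirus antiserum to neutralize. I would order the same panel under either explanation.

I'll confirm that the laboratory is authorized for live CSFV and have Catalonia01, a genotype 2 strain, added for all 24 sera at the outset, with the ovine virus if they can get it. I need endpoints for each genotype separately. If either addition far outstrips BDV and BVDV, I'll suspect a CSFV-related infection. Since titers won't reliably separate the ovine virus from CSFV, those results will go to the veterinary authority to rule out swine fever.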